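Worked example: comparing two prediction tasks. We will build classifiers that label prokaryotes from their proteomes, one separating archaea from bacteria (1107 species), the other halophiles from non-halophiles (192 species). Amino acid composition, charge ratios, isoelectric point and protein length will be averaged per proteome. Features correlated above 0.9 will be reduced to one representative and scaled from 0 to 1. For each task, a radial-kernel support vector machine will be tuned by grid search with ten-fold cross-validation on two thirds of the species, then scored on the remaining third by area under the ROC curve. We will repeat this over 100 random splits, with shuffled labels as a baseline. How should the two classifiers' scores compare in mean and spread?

Your means will depend mainly on how cleanly the classes separate. Archaea and bacteria differ across many compositional features and in protein length, and you have about 738 training species. Halophily offers only 128, with a blurrier boundary: organisms that accumulate salt have distinctly acidic proteomes, while those using compatible solutes can look ordinary.

Could the ranking just reflect your choice of algorithm? The SVM would have to miss substantial halophile signal that another method finds. A tuned radial kernel on a few dozen scaled features is flexible enough that switching methods would probably move AUC by only a few hundredths, leaving the order intact.

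Relatives falling on both sides of a split will also flatter the scores, which shuffled labels won't reveal. That limits claims about unfamiliar lineages, but affects both tasks and is unlikely to reverse them.

Expect the domain classifier to score higher and more consistently, at roughly 0.98 to 1.00 with a standard deviation below about 0.01. For halophily, my rough estimate is 0.85 to 0.95, varying by several hundredths. Test sets of 369 and 64 alone suggest a 2.4-fold difference in spread, depending on class balance, and the domain score's ceiling widens that gap. Both shuffled baselines should centre near 0.5.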